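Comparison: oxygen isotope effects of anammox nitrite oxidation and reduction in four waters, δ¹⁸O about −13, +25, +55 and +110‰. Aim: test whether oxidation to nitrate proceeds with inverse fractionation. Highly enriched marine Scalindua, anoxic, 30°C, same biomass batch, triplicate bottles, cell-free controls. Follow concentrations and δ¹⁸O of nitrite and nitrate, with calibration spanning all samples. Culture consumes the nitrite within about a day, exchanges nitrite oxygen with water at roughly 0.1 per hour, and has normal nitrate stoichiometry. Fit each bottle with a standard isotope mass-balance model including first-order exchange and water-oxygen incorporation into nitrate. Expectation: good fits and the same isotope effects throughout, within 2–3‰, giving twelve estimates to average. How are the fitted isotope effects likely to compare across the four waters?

An intrinsic isotope effect shouldn't care how the water is labelled, so the expectation is reasonable for the enzymes. For the fitted values to agree, though, the model must also account for every route by which water oxygen reaches nitrite and nitrate.

The shared biomass and temperature make biological differences between waters unlikely, and your calibration covers the range. The cell-free controls capture abiotic exchange. Approximating isotope ratios with linear deltas could cost a per mil or so at +110‰, but exact ratios avoid that.

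What about the assumption that nitrate gets two oxygens from nitrite and one from water, and then keeps them? Normal stoichiometry only establishes the net flux. Nitrite oxidoreductase is reversible, so nitrate could cycle back to nitrite and be reoxidised, taking up more water oxygen without changing the yield. Cell-free bottles wouldn't see that, and a first-order nitrite exchange term wouldn't fully describe it. Your culture's rapid exchange gives little reason to assume one-way chemistry.

Would it matter? At 0.1 per hour, nitrite takes about ten hours to relax towards the water, so it is out of equilibrium for much of the run. Your waters span 123‰, and averaged over a day, roughly 40% of that span remains as a difference in the water–nitrite gap. If water supplies just five percentage points more of the nitrate oxygen than modelled, the nitrate mismatch varies by over 2‰ across waters. Since nitrite carries a two-thirds weight, that becomes about 3.5‰ in the oxidation effect, already beyond your tolerance. The reduction effect is exposed too, because it is inferred from the same nitrite curve, where a small exchange error can masquerade as fractionation.

Good fits wouldn't reassure me. Within one bottle, the isotope effects can absorb these errors, and triplicates would simply repeat them.

So I'd expect the fitted effects to shift systematically with water δ¹⁸O, plausibly by well over 2–3‰. Extra water incorporation would make oxidation look more inverse in the heavier waters, though the actual size and direction remain unmeasured. Rather than average twelve estimates, fit all four waters jointly with shared isotope effects and free exchange and nitrate back-reaction terms, and claim inverse fractionation only if its sign stays constrained in that fit.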